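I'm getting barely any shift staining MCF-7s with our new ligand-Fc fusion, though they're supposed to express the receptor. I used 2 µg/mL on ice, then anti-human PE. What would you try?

I'd first lift the cells without trypsin and stain with preclustered fusion, which tackles the two likeliest problems together.

Many ligands dissociate too quickly to survive the washes and secondary incubation, and 2 µg/mL is only about 20 nM for a 100 kDa dimer. Titrate at 2, 10 and 50 µg/mL on 200,000 cells in 100 µL for an hour on ice. Alongside, premix 10 µg/mL fusion with about 5 µg/mL PE secondary for 30 minutes and add that as a single step to gain avidity. Wash quickly in cold buffer and read promptly with a viability dye, using an irrelevant Fc protein treated identically as your negative.

Trypsin can strip the receptor, so use enzyme-free dissociation buffer and strain out the clumps MCF-7s tend to form. Wash away the EDTA and stain in HBSS with calcium, magnesium and 1% BSA, since some interactions need divalent cations.

Next, your cells may have little surface receptor, as MCF-7 stocks vary and RNA data can mislead. Stain with a flow-validated receptor antibody, and run receptor-transfected and mock-transfected 293T cells in the same experiment. If the fusion stains the transfectants but the antibody barely stains MCF-7s, switch to a higher-expressing line. If the antibody stains both and the fusion stains neither, suspect your reagents.

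To check detection, capture the fusion on Protein A beads and add the secondary, comparing with beads lacking fusion. It must recognize human IgG Fc, so one directed at Fab or light chains won't work. If detection is fine, check the fusion on reducing and nonreducing gels for an intact dimer. An intact but inactive protein may need the Fc moved to the other end or a longer linker. TNF-family ligands, for example, generally need it at the N terminus.

If the receptor is simply scarce and you must use MCF-7s, amplify with biotinylated anti-Fc and streptavidin-PE, and confirm that excess unfused ligand abolishes the shift.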